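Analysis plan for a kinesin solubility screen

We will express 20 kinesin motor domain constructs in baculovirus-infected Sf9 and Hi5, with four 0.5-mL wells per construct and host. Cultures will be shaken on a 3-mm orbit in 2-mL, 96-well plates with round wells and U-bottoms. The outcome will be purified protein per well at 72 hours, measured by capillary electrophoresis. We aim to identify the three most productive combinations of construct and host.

Yields will come from plates held at 1,200 rpm both before and after infection. Gentler agitation can let Hi5 and infection-swollen Sf9 settle, and risks confounding construct differences with poor or variable culture performance.

A lower speed will qualify only if, over 48-72 hours, it matches 1,200 rpm for growth, viability and yield in Hi5 and infected Sf9, and resuspension does not raise upper-liquid counts taken immediately on stopping. Healthy Sf9 growth alone will not qualify it.

We will repeat any plate run at an unqualified speed, then advance the three combinations with the highest mean yields.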